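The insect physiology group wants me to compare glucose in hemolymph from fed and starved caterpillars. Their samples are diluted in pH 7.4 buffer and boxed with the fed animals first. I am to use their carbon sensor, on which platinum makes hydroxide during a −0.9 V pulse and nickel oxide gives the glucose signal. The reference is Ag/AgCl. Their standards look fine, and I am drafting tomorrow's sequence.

Any loss of response would masquerade as an effect of starvation, so I will mix the order and clean between animals. The nickel is what needs attention, most likely because gluconate sticks to its oxidized form. Each scan will end with a quiet minute at −0.2 V in the same liquid, ahead of the next pulse. Zero or slightly positive potentials make reuse poorer, and the strong pulse cannot stand in for this minute. Since the optimum is uncertain, I will try neighboring potentials on spare sensors and keep whichever best preserves my top standard's raw currents.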